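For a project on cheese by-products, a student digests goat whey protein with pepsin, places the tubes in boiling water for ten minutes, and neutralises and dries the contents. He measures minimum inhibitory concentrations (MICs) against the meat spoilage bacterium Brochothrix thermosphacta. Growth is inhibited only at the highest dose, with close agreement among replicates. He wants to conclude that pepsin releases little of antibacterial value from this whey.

1. Why is his conclusion premature?

Every tube was boiled, so agreement among them cannot separate weak starting activity from activity destroyed afterwards. With lactoferrin, a heat stop can leave only about a twentieth of the potency. The survival of one peptide, such as lactoferricin, does not protect a mixture that may rely on bigger fragments or several peptides together.

2. What experiment should he run?

He should split a new digest before stopping it. He boils one part and brings the other gradually to a stable pH 8.0 with 1 M NaOH, inactivating pepsin without heat. He then matches pH and salt, freeze-dries both whole, and measures MICs on a starting-protein basis with the same endpoint. Undigested whey and a salt-matched enzyme blank serve as controls.

3. How should he interpret it?

He calculates R = MIC(boiled)/MIC(unboiled). An R of at least four across independent digests suggests heat damage, while two is within assay variation. The effect is not established for this material or organism, so his verdict must rest on his own unboiled samples.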